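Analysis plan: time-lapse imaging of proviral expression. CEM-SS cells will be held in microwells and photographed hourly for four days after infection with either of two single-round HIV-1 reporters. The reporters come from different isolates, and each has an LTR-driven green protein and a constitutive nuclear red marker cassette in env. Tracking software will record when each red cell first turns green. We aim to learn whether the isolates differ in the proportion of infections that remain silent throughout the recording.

Compare each reporter's tat/rev RNA with that of its unmodified parent before recording any movies. A cassette in the intron between the tat/rev coding exons can leave the provirus short of Tat and Rev. A camera cannot distinguish the resulting silence from natural latency, however long it watches, and unequal depletion could pass for a difference between isolates. Labs have not all seen the same effect, so each backbone will get its own check.

Vector qualification. We will transfect both reporters and both parents side by side, in three independent replicates. DNase-treated RNA will be assayed by RT-qPCR for spliced tat and rev, jointly and separately. Each quantity will be divided by gag from the same sample, and each reporter's ratio will then be divided by its parent's.

Design decision. A reporter with roughly parental levels will be retained. One with much lower levels will be rebuilt with the red cassette downstream of the second coding exons, then assayed again. We will inspect rev individually, since it can remain low after the combined signal recovers, and low Rev can limit reporter output.

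Dose series. The latent fraction in unstimulated CEM-SS cells drops as inoculum increases. Each qualified reporter will therefore be imaged at five twofold dilutions, chosen to give overlapping ranges of infection.

Scoring. Uninfected wells will set the fluorescence thresholds. Total infection will be the number of tracked cells that show either color divided by all tracked cells. The active fraction will be the number that turn green divided by the number infected, and the remainder will be scored as silent.

Comparison. We will plot active fraction against total infection for each reporter and replicate. We will report a difference in latency only if the qualified reporters consistently differ at the same total infection.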